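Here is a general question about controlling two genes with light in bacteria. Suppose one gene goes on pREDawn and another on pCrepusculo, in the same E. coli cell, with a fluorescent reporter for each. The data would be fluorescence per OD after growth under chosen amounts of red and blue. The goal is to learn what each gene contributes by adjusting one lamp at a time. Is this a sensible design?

Each reading comes from a cell that hosts both circuits, so it can reflect more than the lamp intended for it. Here, pCrepusculo's reporter gives less fluorescence per OD without red light than with it. That is known for YPet on pREDawn and DsRed on pCrepusculo in CmpX13, and needs checking in other setups. If it happens in yours, adjusting red changes both genes, and you could assign an effect to the wrong one.

The better default is pREDusk, the red circuit without an inverter. With it, the two reporters respond only to their own colors under moderate blue. You accept that red turns expression off and that peak output falls roughly sevenfold. This advice holds whether the culprit proves to be pREDawn's cI repressor or the load of its high expression, which is still an open question.

Verify your strain by reading both reporters at all combinations of several red and blue doses, from none to your highest. Choose pREDusk unless you need pREDawn's red activation or yield and it shows independent responses on that grid in triplicate.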